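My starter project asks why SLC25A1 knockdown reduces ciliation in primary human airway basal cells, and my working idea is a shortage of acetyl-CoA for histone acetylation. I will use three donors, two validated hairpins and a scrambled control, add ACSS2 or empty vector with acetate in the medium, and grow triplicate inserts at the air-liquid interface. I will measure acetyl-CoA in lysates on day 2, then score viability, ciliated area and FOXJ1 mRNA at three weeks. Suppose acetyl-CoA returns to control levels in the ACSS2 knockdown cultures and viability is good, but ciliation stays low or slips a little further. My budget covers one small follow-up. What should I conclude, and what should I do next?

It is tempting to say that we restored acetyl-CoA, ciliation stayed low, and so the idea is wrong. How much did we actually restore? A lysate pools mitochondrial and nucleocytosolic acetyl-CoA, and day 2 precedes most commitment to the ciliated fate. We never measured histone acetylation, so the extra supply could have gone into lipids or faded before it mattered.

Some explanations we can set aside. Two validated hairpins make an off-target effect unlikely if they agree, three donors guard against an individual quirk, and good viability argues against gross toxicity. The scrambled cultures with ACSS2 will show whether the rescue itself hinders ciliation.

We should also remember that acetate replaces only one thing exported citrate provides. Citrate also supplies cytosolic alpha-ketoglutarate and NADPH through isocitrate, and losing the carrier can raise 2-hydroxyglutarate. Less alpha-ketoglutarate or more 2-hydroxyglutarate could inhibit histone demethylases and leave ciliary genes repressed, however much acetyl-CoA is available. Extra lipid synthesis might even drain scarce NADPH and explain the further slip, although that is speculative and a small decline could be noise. Before following that lead, we should ask whether our rescue used the same route as the supply we removed. It did not. Exported citrate becomes acetyl-CoA through ACLY, whereas we made it from acetate through ACSS2. If it matters where in the cell acetyl-CoA is made, the total could recover while ciliary genes stay short. That is only a possibility, but a bulk histone blot could hide it just as the lysate would.

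We should conclude that this bypass failed and that the acetyl-CoA idea remains open. Our follow-up will be ACLY knockdown with two hairpins against the scrambled control in the same donors, scoring ciliated area and FOXJ1 at three weeks. This interrupts the native supply while leaving citrate available for alpha-ketoglutarate and NADPH. A matching defect would support dependence on citrate-derived acetyl-CoA, though it would not prove that histones are responsible. Normal ciliation despite a confirmed, strong knockdown would give us better grounds for turning to the demethylases.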